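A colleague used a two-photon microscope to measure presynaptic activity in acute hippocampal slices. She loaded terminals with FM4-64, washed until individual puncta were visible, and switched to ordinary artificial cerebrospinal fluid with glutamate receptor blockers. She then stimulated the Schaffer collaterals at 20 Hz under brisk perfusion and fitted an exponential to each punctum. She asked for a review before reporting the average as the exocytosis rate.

A punctum dims when its vesicles fuse and their dye gets away before the membrane is taken back. FM4-64 is slow to detach, and brisk perfusion carries off only molecules that have already reached the solution. Dye that lingers or is taken up again hides fusion from any microscope. If each fusion sheds half the dye, her rate will be about half the true value, however good the fit looks.

She should repeat the recording with a β-cyclodextrin scavenger, either Advasep-7 or Captisol, beginning at about 1 mM. It belongs in the wash, the baseline, and especially the stimulus train, alongside the blockers. Washing with it beforehand reduces background but does nothing for dye exposed later.

She should then compare FM4-64 alone, FM4-64 with scavenger, and rapidly dissociating FM2-10 with scavenger. Agreement between the last two supports reading the decay as exocytosis. If FM2-10 remains faster, she needs better clearance first. The evidence comes from cultures and is inconsistent across laboratories, so her slices need their own test.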